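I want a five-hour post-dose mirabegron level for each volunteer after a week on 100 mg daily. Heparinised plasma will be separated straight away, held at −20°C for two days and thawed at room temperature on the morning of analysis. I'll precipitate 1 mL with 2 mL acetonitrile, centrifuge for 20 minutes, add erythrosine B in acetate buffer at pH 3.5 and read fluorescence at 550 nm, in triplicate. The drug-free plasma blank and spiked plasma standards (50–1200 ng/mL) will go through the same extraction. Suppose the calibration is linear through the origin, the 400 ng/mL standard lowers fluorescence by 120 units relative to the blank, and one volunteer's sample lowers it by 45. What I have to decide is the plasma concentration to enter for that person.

Let's start with the slope. We have 120 units for 400 ng/mL, or 0.30 units per ng/mL, so 45 units corresponds to 150 ng/mL. The standards were spiked into plasma and extracted identically, so dilution and recovery are already included.

Could we have lost drug before extraction? Plasma butyrylcholinesterase can hydrolyse mirabegron, and heparin does not inhibit it. But we separate promptly, freeze for only two days and thaw once, leaving roughly an hour of warm exposure before acetonitrile stops the enzyme. Losing 15% in that hour would require a half-life of about four hours. Slow hydrolysis matters more for plasma left out all day, so I would expect a small loss here, provided we extract once thawed.

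Could the dye run out? With a molecular weight near 400, our sample contains about 0.4 µM drug before dilution, against 3 µM in the top standard. The response remains linear at eight times our concentration, so saturation is not a concern.

Could something else quench it? Erythrosine responds to other basic compounds, and a 15% error needs only about seven units. The plasma blank covers the shared background, while the main glucuronide metabolites carry a negative charge that should weaken pairing with the dye. Our value is also of the order expected near the peak on 100 mg daily, which argues against gross interference, though a basic co-medication would warrant checking pre-dose plasma.

We enter 150 ng/mL for this volunteer, with no further dilution or storage correction.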